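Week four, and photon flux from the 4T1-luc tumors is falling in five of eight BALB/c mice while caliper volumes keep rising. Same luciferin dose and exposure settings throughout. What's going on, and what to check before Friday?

My best bet is necrosis and hypoxia, common in 4T1 by week four. Calipers count dead tissue, while light requires live, perfused cells. Next is immune selection against luciferase in BALB/c mice, then a delayed luciferin peak or missed injections.

Before Friday, reimage with fresh luciferin at 150 mg/kg, every few minutes for 40 minutes. Shave first, and check for scabs and saturated pixels. If peak flux recovers, the problem was delivery or timing.

If it stays low, bisect a tumor from a mouse nearing endpoint. Fix half for H&E and assay equal numbers of viable rim tumor cells and stock cells for luciferase. Bright cells around a dead core indicate necrosis, while dim cells suggest reporter loss. Meanwhile, base growth and humane endpoints on calipers and clinical condition.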